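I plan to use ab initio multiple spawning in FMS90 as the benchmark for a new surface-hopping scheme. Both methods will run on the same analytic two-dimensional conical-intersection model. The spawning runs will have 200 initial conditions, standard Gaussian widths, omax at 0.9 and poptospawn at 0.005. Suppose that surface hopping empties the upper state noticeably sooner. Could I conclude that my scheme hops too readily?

Most referees would first ask whether the methods see different potentials, but your shared analytic model rules that out.

I would look at a setting in the benchmark that does two jobs. When one number is the minimum for one test and the maximum for another, moving it relaxes one test only by tightening the other. A value that seems generous can then exclude the very candidates it was meant to admit.

Here the candidates are child basis functions, and the number is omax. At 0.9 it tolerates near-duplicates, but it also demands that each child be almost identical to its parent. Useful children get refused, leaving population with fewer routes to the lower state. Your benchmark would probably decay too slowly, and you might retune a sound hopping scheme to match it. Good norm and energy conservation wouldn't expose the missing spawns.

So you couldn't draw that conclusion yet. In FMS90, the absolute parent-child overlap must exceed omax at the spawning point, while the back-propagated child's overlap with existing functions must stay below omax. Raising it therefore doesn't converge the basis, and dropping it to 0.1 loses spawns through the second test. Run the benchmark at 0.5, then repeat at 0.4 and 0.6 with identical initial conditions. If the populations differ, count accepted spawns and find which test rejects the rest. Stability alone doesn't establish accuracy, so, with only two dimensions to handle, also compare both methods with exact quantum dynamics before blaming the hops.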